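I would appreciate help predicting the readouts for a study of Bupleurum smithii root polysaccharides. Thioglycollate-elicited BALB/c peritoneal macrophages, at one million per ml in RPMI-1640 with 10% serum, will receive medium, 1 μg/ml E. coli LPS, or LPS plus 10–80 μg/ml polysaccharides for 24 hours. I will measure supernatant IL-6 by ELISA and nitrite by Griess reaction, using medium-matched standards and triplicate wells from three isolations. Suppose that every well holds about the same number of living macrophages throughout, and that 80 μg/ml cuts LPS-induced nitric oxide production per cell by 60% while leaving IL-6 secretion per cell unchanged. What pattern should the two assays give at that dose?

The Griess reaction detects nitrite, so it misses the share of nitric oxide that ends up as nitrate. That matters if you want absolute nitric oxide output. To distort your comparison, however, the polysaccharides would have to change the share recovered as nitrite substantially. With the same medium, serum, cell number and incubation time in every well, that share should be similar, and accumulated nitrite should follow production closely. RPMI-1640 contains nitrate of its own, but this does not react without a reduction step, and your medium-matched standards account for background from phenol red and serum.

At 80 μg/ml, you should therefore see LPS-induced nitrite fall by about 60%, while IL-6 stays at the LPS-only level. Because the number of living macrophages is constant, the changes per cell carry straight through to supernatant concentrations.

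The 60% reduction applies to the increase above the medium control. As an illustration, if unstimulated wells gave 2 μM nitrite and LPS wells gave 32 μM, the treated wells would give about 14 μM, which is the baseline plus 40% of the 30 μM increase. Nitrite would still be clearly above the unstimulated level. IL-6 should be low with medium alone and strongly raised in both LPS groups, with only ordinary experimental scatter between them. Dilute those supernatants enough to read within the ELISA standard curve.

For analysis, average the triplicates and compare treatments within each isolation, giving three biological replicates. Absolute concentrations may vary between isolations, but the treated-to-LPS ratios, after subtracting baseline, should be near 0.4 for nitrite and 1.0 for IL-6. That pattern would indicate selective suppression of nitric oxide output, with the IL-6 response to LPS left intact.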